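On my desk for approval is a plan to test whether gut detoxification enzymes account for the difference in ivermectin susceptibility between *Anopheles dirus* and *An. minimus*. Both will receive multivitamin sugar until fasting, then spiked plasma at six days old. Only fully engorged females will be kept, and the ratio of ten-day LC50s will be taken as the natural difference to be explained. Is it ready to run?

Unequal willingness to feed doesn't trouble me, since unfed females are excluded. What does is the assumption that treating two groups identically makes any artefact cancel. It cancels in a ratio only if both respond to the artificial conditions in the same proportion, and untreated controls can't tell me that.

These two don't. Relative to whole blood, plasma lowers ivermectin's lethality to *An. dirus* and raises it for *An. minimus*, for reasons nobody has established. Prolonged vitamins increase the LC50 detectably only in *An. dirus*. Both choices inflate the *dirus*-to-*minimus* ratio, so we might credit enzymes with a natural difference that is partly of our own making.

I'll send it back with two changes. The meals must be fresh whole blood, 99 parts to one of drug dilution. The 5% multivitamin syrup with 5% sucrose must give way to 10% sucrose 48 hours after emergence, which seems to help controls survive while sparing most of the distortion. I'll ask for an initial sucrose-only group in each species to check that.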